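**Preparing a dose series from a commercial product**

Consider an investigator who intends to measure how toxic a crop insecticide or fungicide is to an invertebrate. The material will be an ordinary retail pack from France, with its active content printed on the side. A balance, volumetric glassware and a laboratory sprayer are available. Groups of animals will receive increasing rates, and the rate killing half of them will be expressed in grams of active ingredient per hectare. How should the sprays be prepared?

Most people would take the printed content, weigh carefully and calibrate the sprayer. These precautions control how much product is applied, but say nothing about what it contains. In French packs of these products, assayed content extends from roughly a quarter less than stated to roughly 40% more. Differences above 10% occur in solids and liquids alike, although some liquids agree within 5%. A real shortfall makes the substance seem safer, and a real excess makes it seem more toxic.

Begin by asking whether moving all doses by 25 to 40% could alter the conclusion. It cannot when groups treated from one stock are merely ranked. The label also suffices for results expressed per amount of product from that pack, or for doses taken from residues in animals frozen immediately after spraying.

Where the conclusion could change, assay the pack. Mix it thoroughly, dilute three portions independently, and quantify them by chromatography against a certified standard. Fortify another portion with a known amount to determine recovery. Should recovery be poor or the replicates disagree, correct the sampling or analysis before adjusting any dose. Once both are satisfactory, use the label if it falls within the assay's uncertainty. If it falls outside, use the measured content and report the two together.

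The amount required is:

product (g) = 1000 × R × V ÷ (D × C)

Here R is the intended rate in g/ha, V the volume of spray in litres, D the deposit in L/ha, and C the active content in g/kg. For a liquid with C in g/L, the result is in millilitres.

An investigator without access to analysis should first seek a certificate of analysis for the lot and must call the rates nominal. Whenever analysis is available and the decision is close, settle the value of C before mixing the first spray.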